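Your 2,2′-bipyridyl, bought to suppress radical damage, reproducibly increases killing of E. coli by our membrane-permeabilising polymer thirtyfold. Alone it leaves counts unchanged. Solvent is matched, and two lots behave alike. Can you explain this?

This is most likely real synergy. Bipyridyl that is harmless alone can increase killing by a membrane-active compound, and even raise the radical signal and DNA damage. It may withhold iron or other metals that injured cells need to recover, though that mechanism is unproven. It protects against some other membrane agents, so check what it does to radicals with your polymer. Agreement between two lots makes an impurity unlikely.

Two other explanations deserve testing. Bipyridyl is lipophilic and may add to membrane stress, particularly at millimolar concentrations once the polymer has compromised efflux. It can also form toxic, redox-active complexes with trace copper, including catalyst residue if your polymer was made by ATRP. EDTA-like stripping of outer membrane magnesium is unlikely because it binds magnesium weakly.

To separate these, run the polymer alone and with your usual bipyridyl dose, equimolar non-chelating 4,4′-bipyridyl, bipyridyl premixed with fresh ferrous sulfate at three to one, and bipyridyl plus about 0.5 mM bathocuproine disulfonate. Include each without polymer. Enhancement by the 4,4′ isomer indicates a direct membrane effect. If that isomer is inactive and iron abolishes the enhancement, metal binding is responsible. Rescue by bathocuproine disulfonate points specifically to copper, in which case repurify the polymer. Wash cells before plating, as carryover can prolong the stress.

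For your original radical question, try titrating bipyridyl down from 0.5 to 0.05 mM, with and without polymer, measuring counts and hydroxyphenyl fluorescein (HPF) signal by flow cytometry with no-dye controls. Unless the signal falls in co-treated cells, the test is inconclusive, even at a dose that protects against peroxide. Either way, compare aerobic and anaerobic killing without chelator. Undiminished killing means ROS are not required.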